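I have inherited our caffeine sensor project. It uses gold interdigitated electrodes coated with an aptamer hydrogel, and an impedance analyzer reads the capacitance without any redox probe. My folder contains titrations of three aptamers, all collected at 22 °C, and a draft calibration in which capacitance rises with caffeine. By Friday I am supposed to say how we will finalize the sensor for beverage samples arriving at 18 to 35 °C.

What does this instrument actually sense? Roughly, C ≈ εA/t, with permittivity ε, area A and layer thickness t. Neutral caffeine can therefore register by making the DNA compact or extend. But temperature shifts the unbound conformations, so binding might thin the layer at one temperature, thicken it at another and change nothing between. I cannot trust either the ranking or the upward slope beyond 22 °C.

I need three coated electrodes per aptamer and matched nonspecific DNA controls, held at 18, 22, 25, 30 and 35 °C. At each setting I will wait for a stable blank C₀, step up the caffeine with 15-minute incubations, and keep the sign of R = C − C₀. Clear responses get fitted to R = Rmax·c/(KD + c), where c is free caffeine and KD is apparent.

Around any null I will add temperatures and check binding by calorimetry. I want a strong response of one sign throughout, or else a thermostatted cell. I am extrapolating from limited cortisol transistor evidence, so my own sweep must settle this.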